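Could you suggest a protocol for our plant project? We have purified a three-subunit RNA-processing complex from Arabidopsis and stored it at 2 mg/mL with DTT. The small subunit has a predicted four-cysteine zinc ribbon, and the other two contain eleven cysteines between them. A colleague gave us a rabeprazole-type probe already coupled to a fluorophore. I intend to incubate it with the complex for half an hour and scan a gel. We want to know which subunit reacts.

Cap the free thiols with N-ethylmaleimide (NEM) before the probe goes in, and shorten labelling to a few minutes. The probe attaches through a disulfide that your other cysteines can attack, as can ligands released when the modified site loses zinc. After half an hour, the label could be lost or sitting on a neighbour, and quenching then would not put it back. Zinc largely shields its ligands from NEM while still letting them capture the probe.

1. Thaw the complex on ice and remove the DTT by desalting. Dilute to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, without reductants or chelators.
2. Mix 10 µL with 10 µL of fresh 40 mM NEM in that buffer. Leave it for 10 minutes at room temperature.
3. Keep the NEM in the tube and add 10 µL of 3 µM probe, giving 1 µM probe and about 13 mM NEM.
4. After 2.5 minutes, add non-reducing sample buffer, run the gel and scan it.
5. Include three controls that should lose the signal: the non-activatable thioether probe, reduction after labelling, and protein pretreated with 2.5 mM EDTA plus 1% SDS. NEM itself is not a negative control.

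Evidence for the benefit is limited and qualitative, so compare 0, 1, 10 and 50 mM NEM on your complex. Keep the lowest concentration that gives a sharp, selective band.

Protection by zinc is incomplete, so do not extend the pretreatment. Check it by intact mass spectrometry after NEM alone: each subunit's mass gain divided by 125 Da should roughly match its count of non-coordinating cysteines. If your ribbon alkylates easily, pretreatment is unsuitable. Even a fairly resistant protein may lose some sites at this dose, so use the gel to identify the subunit without inferring occupancy.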